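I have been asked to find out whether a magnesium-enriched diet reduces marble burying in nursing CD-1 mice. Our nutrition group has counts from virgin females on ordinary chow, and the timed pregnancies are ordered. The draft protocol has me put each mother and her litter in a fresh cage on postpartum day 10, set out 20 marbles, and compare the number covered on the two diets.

The litter would be in the cage during the test. C57BL/6J dams with pups bury only about one marble in 20, in fresh and home cages alike. If ours do the same, even an effective diet will have nothing to reduce.

The evidence is thin and comes from that one strain, so I will first pilot untreated CD-1 dams with and without pups. With litters equalized to six, I will move each separated dam onto 5 cm of sawdust and keep her pups warm in another room, beyond earshot. After 30 minutes I will add the marbles, and 20 minutes later count those at least two-thirds covered.

The separated mean minus the pups-present mean tells me roughly how much room the diet has to act. If that gap is ample, I will test every dam alone. Otherwise I need another outcome.

Our virgin mice cannot supply the baseline or the supplement level. Repeated low-dose citalopram can nearly abolish burying in separated dams while leaving virgins unaffected, so I should choose the dose in nursing animals too.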